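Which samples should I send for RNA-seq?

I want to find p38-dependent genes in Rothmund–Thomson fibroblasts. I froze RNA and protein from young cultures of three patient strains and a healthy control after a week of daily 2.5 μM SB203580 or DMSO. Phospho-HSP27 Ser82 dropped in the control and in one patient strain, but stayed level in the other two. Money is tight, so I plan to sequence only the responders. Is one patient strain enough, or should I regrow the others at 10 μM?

You may already have three usable patient strains. Your selection assumes that steady phospho-HSP27 means active p38, but in Rothmund–Thomson fibroblasts the band can hold steady under effective inhibition, even as it drops in healthy cells. Ser82 is open to kinases outside the p38–MK2 pathway.

Sort the samples by p38's own substrate, MK2. Run each frozen DMSO and drug pair side by side, spread out the 45–50 kDa range, and blot for total MK2. The DMSO lane should contain two bands, with the activated form on top.

Sequence every pair in which the drug eliminates the top band and spares the bottom one, regardless of HSP27. Where the top band remains, check the compound and feeding records before regrowing. Where DMSO gives no doublet, you cannot classify that pair yet.

Skip the 10 μM repeat. Raising the dose to erase phospho-HSP27 risks adding off-target effects to your gene list. This HSP27 behavior has been described in very few strains, so let each strain's MK2 blot decide.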